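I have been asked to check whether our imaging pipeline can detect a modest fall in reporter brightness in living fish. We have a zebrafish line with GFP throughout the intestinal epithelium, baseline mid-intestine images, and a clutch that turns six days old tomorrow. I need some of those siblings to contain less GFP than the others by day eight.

Normally I would inject anti-GFP morpholino into eggs, but that means a new clutch, and the effect would be mostly gone by day eight. My next thought is gavage or a cell-penetrating conjugate, since plain oligo supposedly stays stuck in endosomes. Yet the specialized mid-intestinal enterocytes pinocytose what the fish swallows, and enough gets through to act. I can simply put it in the water.

Tomorrow I will start a 20 µM bath, which takes 40 nmol for 2 ml, and a sibling dish with control oligo. GFP is stable, so I will leave them in for 48 hours instead of 24. Both oligos must be untagged, because fluorescein would hide the dimming.

I will outline the uptake segment, locating it in spare larvae with tagged oligo, and calculate integrated density − (area × mean background). Outlining the whole gut would dilute what will only be a partial drop.

Support for this approach is slim. If I see nothing, I should measure GFP protein independently and try a concentration series before blaming the pipeline.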